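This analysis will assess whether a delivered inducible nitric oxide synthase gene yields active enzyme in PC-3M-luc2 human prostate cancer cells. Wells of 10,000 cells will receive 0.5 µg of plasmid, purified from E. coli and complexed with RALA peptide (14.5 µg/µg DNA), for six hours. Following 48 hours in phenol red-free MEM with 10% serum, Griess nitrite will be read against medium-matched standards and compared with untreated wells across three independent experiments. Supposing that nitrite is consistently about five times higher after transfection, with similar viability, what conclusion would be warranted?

Let's start with what we measure. Nitric oxide oxidises to nitrite in the medium, so Griess gives us a running total of production. Medium-matched standards account for the serum background, and similar viability makes cell number a poor explanation for a fivefold difference.

Our comparator is untreated cells, so we should ask whether delivery itself could switch on the cells' own synthase. Bacterial plasmid brings CpG motifs and perhaps endotoxin, and RALA carries it into endosomes and the cytosol, where it can be sensed. In mouse macrophages, that could readily produce this much nitrite. But we have human prostate carcinoma cells, and human NOS2 is much harder to induce, generally needing a combination of cytokines such as interferon gamma, IL-1 beta and TNF. We have added none, and there are no immune cells to supply them. Some inflammatory signalling is plausible, but it would have to drive sustained, high nitric oxide output to explain our result, which is unlikely. Expressed iNOS, by contrast, does exactly that without needing a calcium signal.

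Could the arginine-rich peptide simply be feeding an existing enzyme? We add about 7 µg per well, containing roughly 15 nmol of arginine, and only part of that stays with the cells after six hours. MEM already supplies about 60 nmol of free arginine per 100 µL. So we are making a modest addition to an abundant substrate, and the peptide won't yield appreciable nitrite by itself.

We can therefore reasonably conclude that the delivered gene yields catalytically active iNOS in these cells. An empty-vector complex would formalise the attribution, and we would expect it to sit near the untreated level. The fivefold figure describes accumulated nitrite over a low baseline, so we shouldn't translate it into a fivefold rise in enzyme or a fraction of cells transfected.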